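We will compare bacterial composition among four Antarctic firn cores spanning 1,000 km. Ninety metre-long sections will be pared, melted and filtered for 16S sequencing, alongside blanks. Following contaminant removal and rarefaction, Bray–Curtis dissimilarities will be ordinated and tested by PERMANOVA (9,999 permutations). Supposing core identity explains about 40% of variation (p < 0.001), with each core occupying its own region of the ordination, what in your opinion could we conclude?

The main interpretive question is whether the PERMANOVA result reflects different average compositions, since the test can also respond when some groups are simply more variable than others. If spread alone were responsible, the ordination should show tight and diffuse clouds around a shared centre. Here each core occupies its own region. Moreover, the explained variation measures separation between group centroids, and four groups sharing one centroid would account for only roughly 3% among ninety samples. Unequal spread may exist, but it could not plausibly yield both 40% and distinct clusters. Rarefaction and contaminant removal also address the main technical sources of separation.

The remaining 60% lies among sections within cores, and includes changes with depth and measurement noise. The analysis compares these particular cores and does not itself identify what makes them differ.

You could conclude that the four cores differ clearly and substantially in bacterial composition, with core identity accounting for about two fifths of the variation in Bray–Curtis terms.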